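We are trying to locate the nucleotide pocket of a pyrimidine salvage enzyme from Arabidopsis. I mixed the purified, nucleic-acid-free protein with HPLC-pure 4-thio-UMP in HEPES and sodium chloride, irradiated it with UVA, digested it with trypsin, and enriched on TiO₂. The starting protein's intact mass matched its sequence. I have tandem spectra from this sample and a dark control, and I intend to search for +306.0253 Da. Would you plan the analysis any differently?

The usual search assumes one phosphate per nucleotide, which can fail when peptides are crosslinked to 4-thiouridine RNA, trimmed with nuclease P1 and enriched on TiO₂. In those samples, a single nucleotide with two phosphates (+385.9916 Da) can dominate, perhaps because a neighbouring nucleotide breaks down and leaves its phosphate behind.

Your ligand, though, is pure, free 4-thio-UMP. There is no RNA chain or phosphate donor such as ATP in the mixture, so your intended search is appropriate.

Go ahead with +306.0253 Da (C9H11N2O8P), which represents the ligand after loss of H₂S. Let it sit on any residue, and allow at least two missed cleavages because an attached nucleotide can obstruct trypsin. Make it cleavable, considering fragments that keep the whole adduct, lose phosphate, retain only the base (+94.0167 Da) or retain nothing.

Filter at 1% false discovery rate, inspect the ions flanking each proposed site, and confirm that the signal depends on irradiation by checking your dark control. Then map the accepted residues onto a model of the enzyme to see whether they surround one pocket.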